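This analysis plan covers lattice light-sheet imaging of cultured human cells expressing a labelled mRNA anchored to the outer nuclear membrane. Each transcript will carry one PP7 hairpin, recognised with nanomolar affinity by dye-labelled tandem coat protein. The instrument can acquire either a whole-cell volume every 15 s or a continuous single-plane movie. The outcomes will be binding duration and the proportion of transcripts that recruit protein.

A quick estimate from the volumes could miss most binding: dwell averages about 3.6 s on plasma-membrane-anchored mRNA in U-2 OS cells, although ours may differ.

We will take on-times from sparsely labelled single-plane movies, starting at 100 ms and requiring typical visits to span several frames. We will report approximate residence time only if the RNA stays visible, dwell withstands changes in laser power and a weaker hairpin shortens it. Power-dependent dwell will mean dimmer illumination and a lower bound.

Recruitment will be scored separately, as at least one qualifying colocalisation per transcript, using a threshold that leaves no-loop controls near zero.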